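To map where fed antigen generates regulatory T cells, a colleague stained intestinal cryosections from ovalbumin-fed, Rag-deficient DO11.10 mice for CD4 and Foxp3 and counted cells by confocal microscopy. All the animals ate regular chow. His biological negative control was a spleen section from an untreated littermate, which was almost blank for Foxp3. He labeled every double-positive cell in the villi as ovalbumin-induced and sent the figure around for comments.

Section the same intestinal segments from mice that never received ovalbumin, matched for diet, and count them identically. The blank spleen says little about the villi. In this strain, Foxp3+ cells can make up a larger share of intestinal CD4+ cells than in wild type, even though the thymus produces essentially none and the spleen holds very few. Food or microbial antigens that cross-react with the receptor probably account for them.

He should report both the Foxp3+ fraction and cells per square millimeter, scoring epithelium and lamina propria separately. Only the increase over the matching control can be credited to feeding, and that increase may include expansion of resident Tregs. A purified casein diet, ideally begun before weaning, should lower the background but needs its own untreated sections.

Adding a Helios channel would not establish origin, since these cells can look thymic by Helios, Neuropilin-1 and even DNA demethylation. Thymus sections address that directly. Reports of this background are limited and inconsistent, so he should check his own colony before relabeling the figure.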